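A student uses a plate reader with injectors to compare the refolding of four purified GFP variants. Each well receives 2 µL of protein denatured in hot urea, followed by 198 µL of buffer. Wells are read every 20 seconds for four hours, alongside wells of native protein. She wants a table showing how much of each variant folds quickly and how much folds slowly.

**Why should she hesitate to count the whole rise as folding?**

Existing chromophores survive unfolding, but purified samples can apparently also hold immature molecules that light up only after refolding and oxidation. These typically provide 10–20% of the rise, near 0.02 min⁻¹ for GFP, in wells just as in cuvettes. Counting them shrinks each true folding fraction by 10–20% of its value.

**Which extra wells would identify this contribution?**

She needs each variant denatured with 5 mM dithionite and then diluted into aerated, dithionite-free buffer. A single exponential fitted to these wells gives that variant's reoxidation rate, kmat. Recording should ideally span five half-times, so slow variants may need longer than four hours.

**How should she calculate the table?**

She corrects for bleaching with the native wells and fits F = Σ Ai[1 − exp(−ki·t)] with three free rates, provided the data justify three. If the slowest matches kmat within uncertainty, she tabulates A1/(A1 + A2) and A2/(A1 + A2), listing A3/(A1 + A2 + A3) separately as maturation. This remains an inference, which strengthens if k3 tracks kmat across variants.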